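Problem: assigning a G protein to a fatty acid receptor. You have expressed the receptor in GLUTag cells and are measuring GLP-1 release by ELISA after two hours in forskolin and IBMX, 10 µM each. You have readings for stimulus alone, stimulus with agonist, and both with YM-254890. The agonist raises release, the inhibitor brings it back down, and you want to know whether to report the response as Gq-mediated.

Possible cause: YM-254890 (YM) suppresses forskolin/IBMX-evoked secretion in GLUTag cells even without your receptor, so the agonist's boost may be intact. Suppression persists at 100 nM, and forskolin alone is also suspect.

Remedy: Repeat with 300 nM phorbol 12-myristate 13-acetate (PMA) as the stimulus. Expect roughly fourfold release over two hours in 1 mM glucose, with no detectable reduction by YM.

Pretreat for 15–30 minutes with the lowest YM dose that nearly abolishes agonist-evoked calcium flux, starting near 100 nM. Run basal, PMA, and PMA-plus-agonist wells, each with and without YM, in receptor-expressing and control cells. First confirm that YM spares PMA alone. Then calculate 100 × (PMA plus agonist / PMA alone − 1) separately for vehicle and YM, and inspect the raw values. A boost that shrinks across independent experiments supports Gq involvement.

If the agonist does nothing under PMA: Pilot 50 mM KCl, which is less well tested but largely spared. An effect visible only with forskolin/IBMX leaves the assignment provisional until confirmed genetically.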